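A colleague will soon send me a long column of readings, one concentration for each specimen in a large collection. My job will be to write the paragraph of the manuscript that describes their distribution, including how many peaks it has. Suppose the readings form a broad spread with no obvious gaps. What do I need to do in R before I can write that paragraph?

Ordinarily I'd describe whatever default `vioplot` drew, but one swelling in that plot cannot settle the number of peaks. Two Gaussian groups of equal size, with centres some 2.5 within-group standard deviations apart, come out as one swelling even in a huge collection.

So I'll ask for the concentrations as they were before any rounding. The paragraph will rest on Hartigan's dip test, `diptest::dip.test(d$conc)`, together with a fresh figure from `ggplot(d, aes(x = "", y = conc)) + geom_violin()`. I'll check that figure against the quantiles and range. A default histogram would be a poor second opinion, as it can find bumps in uniform data.

A split verdict would send me to simulation. I'd try both functions on about 100 artificial collections per setting, each as large as ours, covering uniform values, one group, and two groups 2 to 3 standard deviations apart, to learn which misleads.

Otherwise the choice is simple. Two negative checks mean I write "no evidence of multimodality". A low p-value plus several visible peaks means I write that the concentrations are multimodal, with both methods named.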